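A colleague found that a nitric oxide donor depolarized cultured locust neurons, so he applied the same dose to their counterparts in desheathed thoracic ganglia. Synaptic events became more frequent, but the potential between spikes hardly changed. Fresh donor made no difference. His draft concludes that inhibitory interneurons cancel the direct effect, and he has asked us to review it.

Most people would first block synapses with cadmium, but that can also silence the channels underlying the response. These ganglia make nitric oxide, and their own supply may already saturate the effect.

Before claiming cancellation, he should incubate ganglia with nitric oxide synthase inhibitors or time-matched vehicle, apply the same donor dose, and compare the voltage changes directly. He should lengthen incubation until any recovery levels off. Recovery toward the culture response supports saturation. Evidence from other preparations is slim, so this test must decide it in his own.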